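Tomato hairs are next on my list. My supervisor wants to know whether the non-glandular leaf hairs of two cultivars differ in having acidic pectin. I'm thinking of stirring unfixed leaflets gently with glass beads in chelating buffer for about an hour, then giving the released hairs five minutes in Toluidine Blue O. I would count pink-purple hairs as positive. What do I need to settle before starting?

I need to choose the staining time. Stirred Arabidopsis Col-0 hairs contain pectin, yet mostly look pale at five minutes and are pink-purple by an hour. I can't assume tomato does this, but if it does, I could mistake slow staining for missing pectin.

I'll split one preparation per cultivar, stain for 5 and 60 minutes, and score about 50 hairs per half, including pale ones. Persistent paleness will need further pectin tests. If all fractions are high and similar, I'll keep five minutes. If either cultivar needs the hour, both will get it.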